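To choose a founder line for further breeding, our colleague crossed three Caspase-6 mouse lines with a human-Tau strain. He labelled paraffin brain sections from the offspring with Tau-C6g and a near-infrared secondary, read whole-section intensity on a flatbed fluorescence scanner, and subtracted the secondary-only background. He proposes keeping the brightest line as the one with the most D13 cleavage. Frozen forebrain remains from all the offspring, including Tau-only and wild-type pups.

No line should be retired on these readings. The subtraction leaves in any off-target binding by Tau-C6g, which stains paraffin brain sections from mice that do not have its epitope. Even the brightest section might contain no cleaved Tau.

He should compare the lines by SDS-PAGE and immunoblotting, loading about 20 µg of forebrain lysate per lane. The comparison depends on a standard, made by exposing 200 ng of recombinant human Tau to 330 ng of active Caspase-6 at 37°C for one and four hours. His Tau-C6g dilution must detect this material without detecting undigested Tau, and his secondary should be light-chain-specific. A line qualifies when it has a Tau-sized band that exceeds the Tau-only level and appears in neither wild-type brain nor undigested standard.

A line without that band is still a candidate, because the antibody sometimes fails on cleaved Tau of brain origin. The assay is only lightly tested and has no demonstrated sensitivity in vivo. He can check it by digesting heat-cleared human-Tau lysate. If Tau12 signal disappears and total Tau remains while Tau-C6g stays blank, his blot is probably missing cleavage.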